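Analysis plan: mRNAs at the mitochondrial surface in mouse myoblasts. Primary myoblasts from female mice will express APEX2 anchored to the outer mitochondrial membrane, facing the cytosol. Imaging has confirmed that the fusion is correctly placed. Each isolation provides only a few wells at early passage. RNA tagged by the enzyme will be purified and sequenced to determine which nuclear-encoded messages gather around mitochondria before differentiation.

The usual approach is to label with 0.5 mM biotin-phenol, but that dose comes from proteomics and forfeits RNA that these small cultures cannot spare. Increasing biotin-phenol to 5 mM brings in substantially more RNA from the wrong places. We will therefore start from 5 mM biotin-aniline, which improves recovery without evident loss of specificity.

**Labeling.** Cells will receive probe in medium for 30 minutes at 37°C, followed by 1 mM hydrogen peroxide for 10 seconds. We will quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. The full reaction is toxic, so extraction will follow immediately, and then DNase treatment and streptavidin capture. If we rebuild the construct, we will consider L242F for up to roughly double the yield, checking for its slight cytoplasmic bias.

**Dose decision.** Support for 5 mM comes from HEK293T cells, and it is not an established optimum. We will run 0.5 and 5 mM biotin-aniline in parallel and assess viability with probe alone. RT-qPCR on equal cDNA fractions will give:

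Percent recovery = 100 × k × 2^(Ct_input − Ct_enriched)

Here, k = (input RNA mass reverse transcribed ÷ RNA mass used for pulldown) ÷ fraction of eluate reverse transcribed. Specificity will be the recovery of a known mitochondrial-surface mRNA divided by that of nuclear Xist. We will retain 5 mM if target recovery increases and specificity is maintained. Protein blots will play no part, because they favor concentrated biotin-phenol.

**Hit calling.** Because this membrane is exposed to the cytosol, we will sequence identically labeled myoblasts expressing cytosolic enzyme from each isolation. Enrichment over that reference will be thresholded by ROC analysis of known localized and nonlocalized transcripts. No-peroxide wells will serve only to measure background.

**Validation.** New candidates will be reported as localized only after confirmation by single-molecule FISH.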